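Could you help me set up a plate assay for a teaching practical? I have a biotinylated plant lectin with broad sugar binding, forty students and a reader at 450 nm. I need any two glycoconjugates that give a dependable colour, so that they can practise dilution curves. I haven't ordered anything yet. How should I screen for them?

Synthetic conjugates put sugars in an unnatural setting, where real partners can be overlooked. A glycan may fail on one carrier yet bind on another, perhaps because the protein can't reach it. Anyone reporting non-binders therefore needs polyacrylamide and albumin forms, a 4°C run and natural material.

Your screen may miss some ligands too, but you want any two that work and will claim nothing about the rest. A missed third changes nothing.

So buy a small panel on whichever carrier is cheaper, along with that carrier alone. Coat at about 10 µg/ml, titrate the lectin at classroom temperature, subtract the carrier signal, and keep the two strongest reproducible hits.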